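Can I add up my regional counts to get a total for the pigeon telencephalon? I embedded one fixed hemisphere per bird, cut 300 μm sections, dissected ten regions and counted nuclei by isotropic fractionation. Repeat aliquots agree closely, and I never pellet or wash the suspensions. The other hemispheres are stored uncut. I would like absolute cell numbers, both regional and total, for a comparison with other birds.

Measure your recovery first, using those uncut hemispheres. Sectioned, finely dissected mouse cortex can come out about 25-30% below intact tissue with no washes and nothing visibly missing, probably because small losses accumulate during cutting, trimming and transfer. Your aliquots can agree perfectly while missing the nuclei that never reached the homogenizer.

Dissect the telencephalon whole from each stored hemisphere, then homogenize and count it. Match the outer boundaries and the treatment of white matter between sides, since a mismatch will be mistaken for loss. For each bird, calculate F = intact total / sum of the ten regions. Multiply that bird's regional counts by F before averaging, and report the raw counts and factors too.

Check that F is similar across birds and that intact totals agree with independent counts of the same structure. The correction assumes symmetric hemispheres and equal proportional loss across regions and cell types.

A factor near 1.4 is a provisional fallback for mouse cortex cut at 200 μm. Your larger brains and thicker sections need their own measurement.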